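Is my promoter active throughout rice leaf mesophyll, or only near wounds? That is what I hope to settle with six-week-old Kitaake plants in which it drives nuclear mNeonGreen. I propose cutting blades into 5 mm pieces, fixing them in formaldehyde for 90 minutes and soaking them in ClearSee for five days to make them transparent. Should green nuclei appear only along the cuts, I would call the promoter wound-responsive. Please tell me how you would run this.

Image the leaves live. In rice mesophyll, fixation and ClearSee leave nuclear mNeonGreen weak and visible only at cut edges, so your preparation would itself mimic a wound response. Neither scraping beforehand nor overnight fixation rescues it adequately.

Scrape the upper surface of a fresh 4 cm segment two or three times with a razor. Mount it in phosphate-buffered saline, scraped side facing the objective, and confirm that mesophyll remains intact. Use identically scraped wild type to recognise autofluorescence. Since scraping also wounds, image immediately, before new reporter can accumulate, and judge the promoter from those images.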